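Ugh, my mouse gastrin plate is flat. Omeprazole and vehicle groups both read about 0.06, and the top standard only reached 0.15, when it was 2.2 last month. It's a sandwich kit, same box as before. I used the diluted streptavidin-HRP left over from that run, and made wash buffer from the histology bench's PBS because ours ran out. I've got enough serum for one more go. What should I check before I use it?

My best bet is the leftover streptavidin-HRP. It loses activity at working dilution and should be made fresh on the day. The borrowed PBS comes next, because histology buffers sometimes contain sodium azide, which inhibits HRP. Since the standards failed too, this plate says nothing about your omeprazole effect.

Dilute fresh conjugate from the concentrate and make wash buffer with azide-free PBS and 0.05% Tween 20, or whatever the kit specifies. Check the histology bottle's label, or ask whoever made it.

For a five-minute test, add about 5 µL of old and fresh working conjugate to separate 100 µL portions of TMB. Active enzyme should turn it blue quickly. If only the fresh one works, you have your culprit. If neither does, try new TMB, then new concentrate. If both work, suspect the wash buffer or standard. Reconstituted standard may not have survived the month, so use a new vial, and dilute fresh detection antibody too.

Before thawing any serum, run a strip with duplicate blanks and low, middle and top standards, ticking off each addition in case a step was missed last time. Two extra top standards washed with the histology PBS would settle that question. You want the top back near 2 and blanks below about 0.1. If the strip stays flat with active HRP and new standard, replace the kit.

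Once it passes, run the samples with the same stocks and freshly diluted conjugate. Thaw the serum on ice and, if the assay's sensitivity allows, dilute enough to keep a reserve, particularly for the omeprazole group, which should read high. Check that the standards turn blue before adding stop solution. If they don't, washing and repeating the conjugate and TMB steps can sometimes rescue an unstopped plate.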